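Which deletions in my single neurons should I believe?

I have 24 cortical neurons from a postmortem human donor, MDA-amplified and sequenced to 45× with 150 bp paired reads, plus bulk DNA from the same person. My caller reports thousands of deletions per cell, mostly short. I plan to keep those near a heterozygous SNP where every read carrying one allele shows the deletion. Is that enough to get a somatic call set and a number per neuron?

Best answer: Requiring every read to agree will cost you around 30% of the real deletions. Aligners often misplace or wrongly clip a junction read, making it look like reference. Permit one such read, then handle the extra amplification chimeras with a cutoff fitted to each neuron.

First, recount support. Make a consensus of the clipped sequence at each breakpoint. A read supports the deletion if it matches at over 70% identity and is either clipped within 3 bp or unclipped but mismatching the reference. Add flanking pairs whose inserts exceed the mean by over three standard deviations.

Next comes the decisive change. Require two supporting reads linked to a SNP, and call the better-supported allele the deletion haplotype. At every linked SNP, accept at most one non-supporting read on that haplotype and no supporting reads on the other.

Drop candidates with over 40% inverted supporting pairs, or whose internal heterozygous SNPs average over 10% minor allele fraction. Also drop those present in bulk or lacking informative bulk coverage.

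Now compute each neuron's T(c), the candidates with c supporting reads divided by the positions with c phaseable reads. Real deletions should occur regardless of depth while errors fade, so fit T(c) = k1 + E(c), where E(c) = k2·exp(−k3(c−2)), with nonnegative parameters. Keep calls reaching the smallest cutoff where ΣE/ΣT, summed from there upward, is below 0.1. Exclude neurons with failed fits or no decay.

For your number per neuron, scale k1 to the genome, since only about a quarter of it can be phased.

Finally, compare recovery of phaseable germline heterozygous deletions with zero and one violation allowed. Resequencing the MDA product cannot exclude early chimeras, and neurons offer no clone for validation. Evidence for kilobase calls is thin, so look for internal loss of depth and heterozygosity, especially when the junction has homology.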